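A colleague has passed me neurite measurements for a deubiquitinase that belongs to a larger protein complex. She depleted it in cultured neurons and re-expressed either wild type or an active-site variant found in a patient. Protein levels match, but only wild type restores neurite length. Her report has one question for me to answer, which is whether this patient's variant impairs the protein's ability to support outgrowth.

First I must pin down the claim, which concerns this particular variant. If I were claiming that outgrowth requires catalysis, one failing mutant would be inadequate, because it might also disrupt folding or binding. I would then need independent ways of inactivating the enzyme. Here any of those defects would count as impairment, so they cannot confound the answer.

I will compare variant, wild type and empty vector across independent cultures as usual, and report that the variant impairs outgrowth in this assay, without assigning a mechanism.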